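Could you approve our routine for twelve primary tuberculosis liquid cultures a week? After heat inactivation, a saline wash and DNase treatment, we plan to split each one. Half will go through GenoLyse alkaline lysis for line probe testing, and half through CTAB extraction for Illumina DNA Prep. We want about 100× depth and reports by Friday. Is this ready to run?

It should work, but ask why you are extracting twice. A second preparation often exists because someone assumed that the first destroys what they need. Such assumptions can underrate what remains, since detection may require only a durable fraction of the material. Microscopists preparing frozen sections, for instance, may write off fluorescent labels, yet those fused to proteins that cross the membrane repeatedly still shine after ethanol and xylene.

Your suspect treatment is alkali, which separates the strands that tagmentation needs paired. Trusting that argument costs you over eight hours of CTAB work per batch. In fact, purified GenoLyse extracts can give comparable mapping and depth, by an unestablished mechanism.

Pilot this before fixing your routine. Extend the 95°C step to ten minutes and spin down the debris. Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol, and hold for an hour at −20°C. Pellet, wash, dissolve in 20 µL of water and clean with an equal volume of AMPure XP beads. Don't substitute reagents untested, because Xpert buffer fails even with high yields. Screen with a roughly 600 bp mycobacterial PCR, which exposes that failure, and drop the second extraction if your pilot sequences well.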